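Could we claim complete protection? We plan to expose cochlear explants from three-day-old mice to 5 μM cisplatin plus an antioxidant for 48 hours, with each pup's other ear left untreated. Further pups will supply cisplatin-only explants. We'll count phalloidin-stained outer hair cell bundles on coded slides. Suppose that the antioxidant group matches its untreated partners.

**Best answer:** Differences between pups are the usual objection, but pairing the ears deals with those.

My concern is that you score one component as proof of an entire cell, two days into an injury. Anything that stays detectable once separated from its source can give false positives. In antibody secretion assays, for instance, stray antibody lands on particles holding other cells, and makes non-secretors look productive.

Your separable component is the bundle. Cisplatin decapitates roughly 7% of hair cells under these conditions, leaving bundles without bodies. If your antioxidant fails to prevent that, partial rescue could look complete. You could conclude only that bundles were retained.

Bundle counts suffice for gentamicin at this dose and duration, but after cisplatin each bundle needs a body. Co-stain for myosin VIIa, image down through the cells, and examine single planes. Count only bundles joined to bodies in every group, then divide the treated mean by the control mean to get intact survival.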